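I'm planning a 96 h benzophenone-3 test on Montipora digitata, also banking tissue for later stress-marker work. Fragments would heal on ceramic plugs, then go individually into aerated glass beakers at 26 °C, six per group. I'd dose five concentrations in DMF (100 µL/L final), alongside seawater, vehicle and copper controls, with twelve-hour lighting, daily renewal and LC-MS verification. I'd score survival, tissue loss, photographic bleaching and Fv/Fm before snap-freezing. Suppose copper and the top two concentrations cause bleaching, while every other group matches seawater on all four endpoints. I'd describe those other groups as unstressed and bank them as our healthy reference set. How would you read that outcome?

Let's put the exposures side by side. DMF at 100 µL/L is about 95 mg/L, or 1.3 mM. Benzophenone-3, even at an illustrative 1 mg/L, is only about 4 µM, so the solvent outnumbers it several hundredfold. That DMF level is a conventional limit for acute tests, and the matching vehicle group argues against overt toxicity. However, DMF enters cells readily and is replenished daily, so we cannot assume it is biochemically inert.

Could the lower doses simply have disappeared? Benzophenone-3 partitions into tissue, mucus and plugs, but it is not very volatile, and renewal with LC-MS verification addresses such losses. Bleaching with copper and the top two concentrations also shows that these fragments can respond within 96 hours. Neither concern undermines the acute result.

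Now we compare what the endpoints detect with what the bank will be used to measure. Stress transcripts, antioxidant pools and metabolites can shift within minutes to hours. Visible bleaching generally takes days and, roughly, a loss of tens of percent of pigment or symbionts. Tissue loss and death require greater injury still. Fv/Fm can respond sooner, but it reports on the symbionts' photosystem II and stays steady while repair keeps pace with damage. A coral successfully defending itself could therefore match seawater on all four endpoints while its stress markers are substantially altered. If we banked it as healthy, we would build that response into our baseline and could mask later effects.

I would read the outcome as no detected effect on these four endpoints over 96 hours in the vehicle and lower-dose groups. I am confident that this does not establish an unstressed state, though I cannot say whether their markers actually changed. My one change is to reserve the healthy reference set for seawater controls, banking the vehicle and lower-dose fragments separately as exposed tissue.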